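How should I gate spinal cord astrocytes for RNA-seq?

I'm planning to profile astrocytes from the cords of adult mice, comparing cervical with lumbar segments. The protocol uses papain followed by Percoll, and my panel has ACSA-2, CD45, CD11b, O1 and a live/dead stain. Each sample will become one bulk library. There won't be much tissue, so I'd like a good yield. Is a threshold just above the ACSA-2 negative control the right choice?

I'd set it higher. In adult mouse whole brain prepared this way, including ACSA-2-intermediate events raises neuronal and endothelial markers even with your exclusions, and the fragility of neurons doesn't prevent it. Keeping only high cells reduces both signals but leaves traces. That isn't established for cord, and neither is the cost in astrocytes. Compare high-only, high-plus-intermediate and unsorted cord by qPCR for Aldh1l1, Tubb3, Snap25, Pecam1 and Tie1, noting yields. If that confirms high-only is cleaner, use it for both regions and check both marker sets again in your libraries.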